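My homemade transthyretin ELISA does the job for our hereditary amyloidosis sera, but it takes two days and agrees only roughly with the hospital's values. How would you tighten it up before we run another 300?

I'd fix calibration first, since purified transthyretin can behave differently from the serum protein.

1. Calibrate with pooled serum assigned a value by the hospital, frozen in single-use aliquots.
2. Make the large dilution in steps, transferring at least 10 µL, and confirm that samples dilute parallel to the curve.
3. Coat plates ahead, then try one-hour shaking incubations to finish within a day.
4. Run duplicates and low and high controls, aiming for between-plate CVs below 15%.
5. Compare 30 to 40 sera with the hospital on a Bland-Altman plot, marking variant and stabiliser treatment, which may affect antibody binding.

Get a quote for the hospital's automated prealbumin assay too. It may be cheaper for all 300, leaving your ELISA for patients on silencers who fall below its range.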